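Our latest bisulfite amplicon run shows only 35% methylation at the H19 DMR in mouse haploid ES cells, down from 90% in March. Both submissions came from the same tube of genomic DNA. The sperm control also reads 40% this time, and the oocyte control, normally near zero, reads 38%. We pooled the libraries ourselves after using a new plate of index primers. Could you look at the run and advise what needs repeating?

I can't see the run here, but your numbers point to mixed sample identities, most likely from the new index plate. Sperm should be near 100% and oocytes near zero, so everything landing at 35 to 40% looks like the pool average. Poor conversion wouldn't lower sperm, and unchanged DNA rules out biology. Discard these values and repeat the libraries.

1. Check the sample sheet against the new plate's layout and i5 orientation. Look for duplicate indexes, and demultiplex again allowing no mismatches. A simple swap would shuffle values rather than average them, but this check is free.
2. Look for reads assigned to unused indexes, blanks or the wrong amplicon. These support contaminated primers or index swapping, especially if the pool was amplified or retained free primer.
3. Run COBRA or Sanger sequencing on the saved, unindexed control products. If sperm and oocyte read correctly, repeat only the indexing. If both are intermediate, suspect amplicon carryover and repeat from conversion with fresh reagents in a clean area.

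For the repeat, use fresh unique dual indexes, spin the plate before unsealing, bead-clean libraries individually and don't amplify after pooling. Include both controls and a water blank, and accept the run when sperm is above about 90% and oocyte below 10%. If you have no saved products, start from the same genomic DNA.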